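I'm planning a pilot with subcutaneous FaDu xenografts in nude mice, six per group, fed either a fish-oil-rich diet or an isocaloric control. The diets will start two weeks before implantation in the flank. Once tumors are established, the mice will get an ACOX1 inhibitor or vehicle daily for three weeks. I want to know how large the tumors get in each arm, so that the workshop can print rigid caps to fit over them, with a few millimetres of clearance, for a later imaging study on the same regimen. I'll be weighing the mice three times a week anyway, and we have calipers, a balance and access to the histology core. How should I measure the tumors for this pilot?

These measurements will be used to size rigid caps, so the workshop needs the outside dimensions of each tumor on the living mouse, including skin. The usual flank measurement records length and width and converts them to volume by assuming that depth equals width. That is adequate for comparing growth, but it never measures how far the tumor stands above the body.

A cap can fit around the base and still press on the top. Flank tumors can grow as flat plaques, domes or lobed masses, and treatment could change their shape, so height inferred from width could be wrong by the whole clearance. Height therefore needs its own reading, which calipers can provide.

The diets might alter subcutaneous fat, but the cap must cover that tissue anyway, so including it is appropriate. The same applies to swelling or necrosis, which would mislead me about viable tumor but still occupy space. Excised weight gives no shape, and histology introduces shrinkage, so neither improves the fit. Caliper error of around a millimetre should sit within the planned clearance, provided the tumor is not squeezed.

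Six mice per group will give only a rough idea of the upper size range. Caps designed around the mean would be too small for many animals, so the largest individual dimensions matter most. FaDu grows quickly, and any mice removed early at humane endpoints must still contribute their last measurements.

I would use calipers at each of the three weekly weighings to record length, perpendicular width and height above the adjacent skin, all in millimetres. The workshop should receive the ranges for each arm at the intended imaging times and add clearance to the largest value on each axis. My one precaution would be to have the same person measure with the mouse in a consistent posture, matching that planned for imaging. I am confident this will be adequate, although an occasional later tumor may exceed the pilot range.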